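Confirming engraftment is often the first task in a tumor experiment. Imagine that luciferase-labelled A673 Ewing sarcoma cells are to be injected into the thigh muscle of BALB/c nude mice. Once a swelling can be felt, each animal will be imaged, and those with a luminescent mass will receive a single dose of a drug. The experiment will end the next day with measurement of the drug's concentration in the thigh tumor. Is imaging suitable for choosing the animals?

Imaging suits this purpose. Its weakness with intramuscular A673 in BALB/c nudes lies in the lungs, where it misses microscopic metastases that stained sections reveal. Laboratories differ in that finding, so check imaging against sections when lung spread is your outcome.

Here the only tissue of interest is a palpable thigh mass, and its light confirms living tumor cells. Undetected lung deposits would have no bearing on that judgment. Give luciferin, image the leg after a consistent interval, and enroll the mice whose masses glow.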